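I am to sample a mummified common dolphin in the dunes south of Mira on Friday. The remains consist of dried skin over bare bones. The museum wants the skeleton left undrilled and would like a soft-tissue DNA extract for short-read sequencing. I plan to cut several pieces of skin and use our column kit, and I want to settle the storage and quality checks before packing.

A hasty verdict of "wrong tissue" would write off a dolphin that may still give usable DNA. The worry about skin arises when a mummified carcass also has muscle and length matters, because choosing skin for its yield can then mean passing up longer fragments. Even there, results differ between labs, and I would check frozen muscle against skin before committing.

This animal is only skin and bone. With no muscle to collect, there is nothing to compare, and skin is the right soft tissue. It also tends to give good yield and purity.

I'll pack tubes of 96% ethanol, since mummified skin gives less fragmented DNA from ethanol than from the freezer. Back at the bench, I'll disrupt the pieces, digest them overnight and run the columns. I'll quantify the extracts and look at them on a gel, because the amount won't reveal the length. Friday's plan stands: I'll take skin, with spares, and put the most intact extract toward a degraded-input library.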